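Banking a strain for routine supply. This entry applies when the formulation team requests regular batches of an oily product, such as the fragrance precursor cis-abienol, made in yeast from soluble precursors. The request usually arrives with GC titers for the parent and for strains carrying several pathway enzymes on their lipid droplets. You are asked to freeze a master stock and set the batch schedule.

1. Before banking, screen strains with one anchored enzyme each. Anchored proteins appear to crowd one another, so the submitted strains could commit us to needlessly poor batches.
2. Begin with the enzyme using the most hydrophobic substrate, because it is likeliest to benefit. Vary its orientation, which affects substrate access, but keep enzymes with water-soluble substrates facing the cytosol.
3. Combine only successful fusions and test them beside the best single one, because labs disagree on whether combining hurts.
4. Bank the winner, and schedule batches from its titer.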